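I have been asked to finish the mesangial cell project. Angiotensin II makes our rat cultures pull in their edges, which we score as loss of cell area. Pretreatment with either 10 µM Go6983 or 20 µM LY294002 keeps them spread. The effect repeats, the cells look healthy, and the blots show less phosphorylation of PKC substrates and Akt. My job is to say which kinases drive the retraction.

Before counting two kinases, I should ask what else these drugs have in common. Both reportedly affect L-type calcium channels, so one action on calcium entry could explain both hits. It would repeat just as well and leave the cells alive. The blots cannot help, because a drug can inhibit its kinase while stopping retraction somewhere else.

I need three additions, with each drug titrated with and without angiotensin II. First come unrelated inhibitors: a PKC pseudosubstrate peptide, and wortmannin at up to 1 µM, replenished because it decays. I will confirm that each suppresses its kinase throughout. Next come nifedipine and diltiazem, separately, provided our cultures have functional L-type channels. Last come activators alone, although PMA tests only sufficiency and misses atypical PKCs.

If wortmannin removes phospho-Akt and the cells still retract, the LY294002 hit is probably off-target. Channel blockers also stray at high doses, so blaming the channel would take knockdown and calcium measurements under the original drugs. Until independent perturbations agree, I will write only that retraction is sensitive to Go6983 and LY294002.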